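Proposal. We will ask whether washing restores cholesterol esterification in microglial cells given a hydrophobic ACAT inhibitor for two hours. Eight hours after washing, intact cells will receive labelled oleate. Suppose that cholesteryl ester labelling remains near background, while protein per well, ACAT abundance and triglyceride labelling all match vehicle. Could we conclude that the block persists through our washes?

Review. Most readers will first suspect sick cells that cannot take up oleate, but normal triglyceride labelling would answer that.

A subtler concern is that the treatment moves a second input to the readout, which can raise a signal misleadingly. In bacteria lacking efflux pumps, for instance, envelope stress turns up an iron-regulated gene and mimics iron starvation. With ACAT, inhibition leaves extra cholesterol around the enzyme, so a pulse after washout can exceed vehicle. Measuring the extent of recovery therefore takes lysates in cholesterol-rich micelles.

However, that bias needs freed enzyme to act on, and it pushes the signal upwards. Cholesterol may well accumulate in your cells, but it cannot make recovered enzyme look silent. Labelling near background would therefore support your conclusion. Keep the intact-cell pulse, with identically washed vehicle wells, and report that esterification remains blocked eight hours after washing.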